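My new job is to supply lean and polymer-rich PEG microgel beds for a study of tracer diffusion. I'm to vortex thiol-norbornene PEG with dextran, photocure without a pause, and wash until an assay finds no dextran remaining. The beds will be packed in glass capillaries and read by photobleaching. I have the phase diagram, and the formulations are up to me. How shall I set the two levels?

Leftover dextran could slow the tracer, but the assayed washes cover that. What bothers me is that my only design aid assumes equilibrium, while my gels form moments after a violent stir. Setting a mixture that quickly can preserve it before its components have sorted themselves out.

Vortexing probably evens out the two phases to some extent. If I chose a low and a high PEG-rich endpoint, I could hand over nearly equivalent beds, and we would wrongly decide that polymer content has no bearing on diffusion.

For this method, pellet polymer content runs roughly linearly with overall PEG, though less than proportionally. I'll go wide, with 2.2 and 5.3 wt%, expecting somewhat under a twofold contrast. Both will sit well inside the two-phase region, with the dextran-rich phase dominant. Neither tube will queue for the lamp, since a long wait could enrich the lean batch. I'll confirm the contrast by thermogravimetry on washed, swollen, identically packed pellets before filling any capillaries.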